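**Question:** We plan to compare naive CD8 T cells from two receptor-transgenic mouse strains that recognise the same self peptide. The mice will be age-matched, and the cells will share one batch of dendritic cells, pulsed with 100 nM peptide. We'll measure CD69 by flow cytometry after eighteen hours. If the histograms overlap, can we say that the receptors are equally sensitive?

**Best answer:** Your design gives both competitors a long time to finish before scoring either. When a response has an upper limit, extra time benefits the laggard most. Yeast geneticists meet this when they hold cells in meiosis: some mutants with few DNA breaks recover their chromosome pairing structure and look nearly healthy, probably because breaks keep forming during the arrest.

Your overnight culture could likewise rescue the poorer receptor, and you would report equality where there is a gap. In Jurkat cells, CD69 levels off, and receptors about tenfold apart in sensitivity at four hours can look identical overnight at a dose that separated them earlier. For primary mouse cells, that is a suspicion to test.

Overlap would establish only that both populations respond. Start from a four-hour reading, but pilot 2, 4, 6 and 20 hours, and choose a time when the stronger population is above background and still rising. Titrate the peptide at that time, with equally timed anti-CD3 controls, and compare the doses needed for the same CD69 intensity.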